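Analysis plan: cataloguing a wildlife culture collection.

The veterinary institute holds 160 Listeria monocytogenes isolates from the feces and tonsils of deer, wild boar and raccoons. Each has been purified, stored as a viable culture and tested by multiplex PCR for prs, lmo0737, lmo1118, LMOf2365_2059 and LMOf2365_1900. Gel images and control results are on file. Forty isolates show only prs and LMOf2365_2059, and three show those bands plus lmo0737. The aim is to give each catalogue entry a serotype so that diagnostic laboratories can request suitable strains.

The 40 two-band isolates will not be catalogued as 1/2b without independent evidence. Their pattern also arises in 4b strains of sequence type (ST) 782, which lack LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Controls, repeats and in silico PCR cannot detect this, because the bands correctly report gene content.

1. We will record PCR profile, final serotype and supporting method separately.

2. We will recheck the purity of the three isolates carrying prs, lmo0737 and LMOf2365_2059. This dual profile can be real and points toward 1/2a. An additional LMOf2365_1900 band would indicate the 4b variant IVb-v1.

3. We will sequence all 43 and infer serotype by core-genome multilocus sequence typing (MLST), clustering them with references of known serotype and disregarding the software's PCR-serogroup output. True 1/2b falls in lineage I and 1/2a in lineage II. Because ST782 is also lineage I, we will identify each clone.

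4. Where sequencing is unavailable, we will use full O and H antiserum panels. O antigens distinguish 4b from 1/2b, and H antigens distinguish 1/2a from 1/2b.

5. If neither is affordable, we will screen by seven-locus MLST or extra lineage-specific and 4b-specific PCR targets, recognizing that these extra markers can also move. Unverified two-band isolates will be listed as "PCR profile IIb, serotype unconfirmed."

6. Serology or core-genome assignment will override conflicting bands. We will inspect the marker and its flanking genes to distinguish true loss from an assembly gap. We will not assume one pattern per ST, since some, including ST912 and ST1082, vary internally.

7. The PCR is accurate for most common clones, but the frequency of exceptions in nature is unknown. We will report our own error rate as reassigned 1/2b-profile isolates divided by all 1/2b-profile isolates independently checked.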